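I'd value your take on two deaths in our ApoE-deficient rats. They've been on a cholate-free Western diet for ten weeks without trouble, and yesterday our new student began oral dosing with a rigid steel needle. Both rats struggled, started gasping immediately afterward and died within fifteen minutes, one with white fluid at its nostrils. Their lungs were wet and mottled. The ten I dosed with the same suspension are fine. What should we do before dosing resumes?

This was almost certainly dosing into the trachea, or reflux and aspiration. Immediate gasping, white nasal fluid and your ten healthy rats point to technique rather than diet or compound. Esophageal perforation is the main alternative.

1. Pause the student's dosing and report both deaths to your veterinarian.
2. Refrigerate the carcasses, if available, and open the airways and esophagus. Suspension in the bronchi confirms lung delivery, while a tear or suspension in the chest cavity indicates perforation.
3. Watch any other rats the student dosed for three days for noisy breathing, neck swelling or weight loss.
4. Switch to flexible, soft-tipped tubes, about 15 to 16 gauge for adults, marked to the distance from mouth to last rib. Aim for 5 mL/kg or less.
5. Retrain on cadavers, then with supervised saline doses. Head and body should be aligned, and the tube should slide down as the rat swallows. Resistance, coughing or struggling means withdrawing without injecting.
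6. Agree that persistent gasping or cyanosis means immediate euthanasia.

You can resume dosing yourself once the veterinarian agrees. A few days of handling and dipping the tip in sucrose solution make rats more cooperative. If gavage remains difficult, consider voluntary dosing in flavored gelatin for all groups. Do reassure the student, as this is a well-known and correctable beginner's error.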